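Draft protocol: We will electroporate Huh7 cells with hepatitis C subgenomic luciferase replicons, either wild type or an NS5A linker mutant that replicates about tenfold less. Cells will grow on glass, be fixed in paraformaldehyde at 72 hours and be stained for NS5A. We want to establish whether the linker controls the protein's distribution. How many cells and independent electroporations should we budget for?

Comments: Your two groups differ in overall activity as well as in the mutation. Whenever a change weakens a whole process, some of its apparent effects may be those of any weakening, and a larger sample only measures the mixture more precisely. Here, a pattern caused by scant replication could be credited to the linker.

Plasmid expression won't settle this alone. Some NS5A mutants cluster from T7 plasmids but not in replicons, and reports disagree on whether S225A, which clusters during replication, does so from a plasmid. Budget first for equally impaired controls in replicating cells. Experience varies between labs, so pilot the comparison.

1. Add two unrelated mutants with tenfold defects, such as domain II substitutions, and a polymerase-dead background control.
2. At 72 hours, confirm similarly reduced viral protein and luciferase, dividing the latter by its four-hour value.
3. Measure punctum distances to the nucleus in randomly chosen positive cells. Look for a shift that the controls lack.
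4. Summarize per cell, and set replicate numbers from the variation between electroporations in that mutant-versus-control difference.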